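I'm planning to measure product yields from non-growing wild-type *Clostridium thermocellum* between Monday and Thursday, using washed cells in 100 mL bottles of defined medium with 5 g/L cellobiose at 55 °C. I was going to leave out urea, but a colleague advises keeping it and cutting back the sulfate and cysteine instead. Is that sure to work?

Yes, it stops growth while fermentation carries on. With your original plan, fermentation would give out around Tuesday, leaving about half the sugar. The advice isn't backed by a direct comparison under matching conditions, though, and activity through Thursday isn't guaranteed. Sulfur-limited cells slow down too, rapidly at 55 °C.

Keep urea, exclude sodium sulfate and sulfide, and use one tenth the cysteine, 0.01 g/L, in thoroughly deoxygenated medium. Add anaerobically washed growing cells at OD600 0.6 to 0.7, with complete-medium and sugar-free controls. Let them double about once, and count time from the plateau.

Measure both sugars, plus lactate, acetate and ethanol. Your basis for rates and yields is moles of cellobiose consumed minus half the moles of glucose released, calculated interval by interval.

First, split one washed culture between the two media, aiming for similar OD at arrest with sugar to spare, and compare corrected rates per biomass. If both fade with sugar left, finish earlier or try sulfur limitation at 45 to 50 °C. If only the urea-free bottles stall, follow your colleague's advice.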